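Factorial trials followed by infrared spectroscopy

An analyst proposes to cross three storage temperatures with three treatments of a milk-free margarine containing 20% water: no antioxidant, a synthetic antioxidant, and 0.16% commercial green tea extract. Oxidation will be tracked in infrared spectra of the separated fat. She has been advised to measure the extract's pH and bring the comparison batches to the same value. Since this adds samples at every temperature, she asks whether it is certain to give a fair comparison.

Matching removes pH as a difference between the batches, and it does so whether the extract's acid is native or added. It does not guarantee that the ranking will change. Acidity stabilizes catechins and generally makes iron and copper more soluble, but its share in the extract's antioxidant effect remains an open question.

The difference being removed is large. In milk-free palm and rapeseed margarine, a commercial green tea extract at roughly this dose takes the water from almost pH 8 to slightly above 4, although its catechins are far too weakly acidic to account for that. Additional temperatures merely repeat the mismatch, and taking spectra of the fat alone does not escape it, because the fat was in contact with the water throughout storage.

The target must come from the analyst's own materials, since another brand or lot has an unknown pH and buffering governs how far the value moves. She should read the specification, dissolve the extract in process water at 8 g/L, equivalent to 0.16% in this recipe, and measure it beside untreated water. She then adjusts the water for the synthetic antioxidant batch and for an additional blank to the extract's value, keeping the original blank as it is.

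The finished margarines are measured by filling a 0.25 L beaker with each and holding it for two hours at 80 °C. The water that separates is drawn off by pipette, cooled to room temperature, and read with a glass electrode calibrated at pH 4.01 and 7. Blanks receive identical handling. The adjusted batches should read close to the extract batch, and one that does not is remade with a corrected amount of acid.

She should therefore put four formulations at each of her three temperatures, and base the antioxidant comparison on the three formulations that share a pH.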